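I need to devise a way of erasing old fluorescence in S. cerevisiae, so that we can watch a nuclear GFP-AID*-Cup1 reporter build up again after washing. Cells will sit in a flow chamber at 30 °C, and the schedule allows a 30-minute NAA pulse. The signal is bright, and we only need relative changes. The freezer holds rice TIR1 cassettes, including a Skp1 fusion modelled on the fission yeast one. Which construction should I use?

One candidate comes with an appealing explanation and a good record in a different organism. That makes it easy to accept untested, although an enhancement can lose its advantage, or become a drawback, on changing hosts.

Were I to pick the fusion for its supposed help with ligase assembly, any slowness would leave old GFP behind after the pulse. I would then be counting leftovers as newly made protein.

Budding yeast does behave that way, though no one has established why. With moderate expression, Skp1-TIR1 takes roughly two hours to empty the nucleus of reporter, and plain TIR1 roughly 20 minutes. The price of plain TIR1 is a baseline about 30% lower, which the fusion would spare, but my bright, relative readout can bear that.

So I will use plain TIR1 behind a medium-strength promoter, apply 1 mM NAA in early log phase, and image every few minutes to confirm clearance before washing. A receptor-free strain will get the same pulse, since NAA alone can dim GFP somewhat.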